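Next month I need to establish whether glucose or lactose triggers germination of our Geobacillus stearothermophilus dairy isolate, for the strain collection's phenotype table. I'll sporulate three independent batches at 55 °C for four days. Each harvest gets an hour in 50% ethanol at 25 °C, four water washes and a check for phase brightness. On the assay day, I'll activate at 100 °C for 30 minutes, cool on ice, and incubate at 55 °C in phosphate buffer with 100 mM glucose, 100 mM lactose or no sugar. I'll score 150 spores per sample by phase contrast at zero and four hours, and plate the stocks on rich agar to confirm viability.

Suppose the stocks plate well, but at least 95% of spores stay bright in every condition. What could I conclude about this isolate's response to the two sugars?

A germinating spore turns phase dark as its core takes up water, without needing to grow, so the lack of other nutrients would not hide germination once it began. Four hours at 55 °C should reveal a substantial response, and 150 spores from each of three batches is enough to see one, although I could miss a few percent. I would trust that these spores had mostly stayed dormant. A sugar might still act with a partner germinant, so any entry would apply only to each sugar alone in this buffer.

But would the dormancy belong to the isolate or to my preparation? Every spore will have spent an hour in ethanol. Four washes should remove enough to make inhibition by residual alcohol unlikely. They would not undo any lasting change to the coat or to the inner membrane, where the germinant receptors sit, and ethanol can perturb both proteins and membranes. Those same spores are then boiled for 30 minutes. This species should survive that easily, but activation requirements vary among strains, and survival does not guarantee responsiveness.

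Neither of my checks resolves this. Brightness looks the same in a healthy dormant spore and one that cannot sense sugar. Rich agar offers many germinants and much more time, so spores with an impaired sugar response could form colonies by another route, and the stocks I plate have not been heated anyway. I could get good counts and uniformly bright spores, then enter a false negative in a table that others will rely on. All three batches would agree because all were treated alike.

A true negative seems somewhat more likely to me, but I could conclude only that neither sugar triggered detectable germination after this preparation. Since the harvests are still ahead, I will clean part of each with water alone, and test both portions with and without heating. If the sugars do nothing in any of them, I will enter a negative with the conditions stated. If any portion responds above its buffer control, I will record a preparation-dependent positive.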